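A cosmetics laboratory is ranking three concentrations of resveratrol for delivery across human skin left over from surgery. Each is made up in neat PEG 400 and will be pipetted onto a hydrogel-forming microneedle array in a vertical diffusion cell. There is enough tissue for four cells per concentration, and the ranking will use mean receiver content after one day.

Neat PEG 400 offers the hydrogel practically no water, which leaves the tissue as the only source. A needle that withdraws early never swells into a diffusion path.

Roughly, then, mean delivery equals the fraction of arrays retained multiplied by delivery from a retained array. Losing one array in four cuts the mean by a quarter, which could reorder the concentrations. A mesh weight resting on the backing leaves that fraction uncontrolled. To bring it near one, make the restraint part of the clamped assembly.

Fix the skin under a spacer ring 0.5 mm thick, which leaves expansion room around the array. Insert with 30 seconds of pressure against dental wax. Bridge the ring with rigid perforated steel, seat the donor on it and clamp the stack. Flood with about 1 mL, seal, and start sampling within 15 minutes.

Finally, check retention in each cell. Unswollen needles over a mere imprint mean that a zero was mechanical. Support for this design is modest, so try the spacer with your hydrogel first.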